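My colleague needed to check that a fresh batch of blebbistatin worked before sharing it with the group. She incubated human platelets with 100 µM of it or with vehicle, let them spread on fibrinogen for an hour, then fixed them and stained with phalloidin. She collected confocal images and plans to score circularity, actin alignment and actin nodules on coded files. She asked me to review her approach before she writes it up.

Her approach is sound. Shape readouts mislead when myosin is only mildly inhibited, at a few micromolar blebbistatin, because molecular packing loosens while the cell looks normal. That situation calls for super-resolution measurements of vinculin clusters, actin bundles and myosin. She used 100 µM, where an active batch inhibits myosin almost completely and confocal morphology is sufficient. She should score the coded images as planned and compare them with vehicle, looking for irregular outlines, lost alignment and more nodules. Spread area can stay unchanged even at this dose, so it should not decide the verdict.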